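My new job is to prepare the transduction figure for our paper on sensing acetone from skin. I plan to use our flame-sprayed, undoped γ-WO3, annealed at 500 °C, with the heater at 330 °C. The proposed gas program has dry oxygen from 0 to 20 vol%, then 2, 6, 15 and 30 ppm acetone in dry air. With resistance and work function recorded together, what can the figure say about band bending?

My instinct is to draw an oxygen line, overlay acetone and call the gap an electron affinity change. But that needs an oxygen line to exist. With undoped γ-WO3 from a flame, R against φ is non-monotonic across this oxygen range. I could get different gaps just by choosing different points to fit. Using dry gas doesn't rescue me, since φ still includes affinity and the bulk Fermi position.

So the oxygen run has to be a test first. I'll add a return leg, going 20, 12, 6, 2 and 0% and then back up, all at 330 °C. Each step will last until both traces flatten. If ln R against φ turns out straight and the return lies on top of it, I can use it as a reference. If it folds over, as I expect, I'll show the bare points.

It's tempting to write that oxygen adsorbs as molecules instead of ions, but that is conjecture, and sluggish exchange with lattice oxygen might also explain it. My analysis doesn't need either story.

Acetone in dry air does give a log-linear relation on this material, so I can fit it independently. I'll set the flows to keep oxygen identical at every dose, and take R_air and φ_air in dry synthetic air. I need to see a straight plot and shifts much larger than the baseline noise, particularly at 2 ppm.

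With those in hand, I'll fit ln(R/R_air) = Δφ/(mkT). At 603 K, kT is 0.052 eV. If a fivefold resistance drop went with a 0.11 eV fall in φ, I'd get m = 0.11/(0.052 × 1.61), or about 1.3. That would fit depletion control, though a proportional affinity or bulk shift could be buried in it.

I'll lay out two panels, one for the unfitted oxygen loop and one for the acetone line labeled with its apparent m.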